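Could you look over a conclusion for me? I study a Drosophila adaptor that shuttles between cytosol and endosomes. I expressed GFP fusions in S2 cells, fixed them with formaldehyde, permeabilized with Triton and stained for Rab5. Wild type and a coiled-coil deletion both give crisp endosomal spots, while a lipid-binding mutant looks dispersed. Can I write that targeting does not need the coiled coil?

Processing can wash out soluble protein, so a small bound remnant can look normal even beside a dispersed mutant. It can also erase real targeting. Both mutants therefore remain unresolved.

Image all three constructs live, at near-endogenous levels, with an independent endosome marker. Draw masks from the marker alone, subtract background, and calculate 100 × summed endosomal GFP / summed whole-cell GFP. Compare each mutant with wild type, using 20–30 cells apiece across independent transfections. Evidence on these artifacts is mixed, so check each construct both live and processed.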